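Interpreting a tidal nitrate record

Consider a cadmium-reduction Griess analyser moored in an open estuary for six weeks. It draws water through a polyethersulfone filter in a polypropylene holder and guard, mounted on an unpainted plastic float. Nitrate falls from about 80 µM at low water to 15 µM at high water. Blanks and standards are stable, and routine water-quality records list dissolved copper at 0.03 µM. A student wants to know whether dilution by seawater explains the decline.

Plot nitrate against salinity and compare the points with a straight line joining the river and sea values. At salinity S, the seawater fraction is f = (S − river salinity)/(sea salinity − river salinity). Dilution alone predicts a nitrate concentration of (1 − f) × river nitrate + f × sea nitrate.

Low readings in saltier water can be an artefact when a Griess analyser samples through copper or its alloys. Leached metal, apparently held as Cu(I) by thiols and chloride, is thought to destroy the intermediate that forms the dye. Here the intake and float are entirely plastic, and ambient copper is well within the ordinary range, below about 0.15 µM, where it is unlikely to matter. The record needs no copper test or correction.

Proceed with the normal checks against bottle samples, and use periods short enough for the river concentration to remain steady. Points that follow the line within measurement uncertainty are consistent with dilution. A persistent sag suggests removal, while a bulge suggests an additional source.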